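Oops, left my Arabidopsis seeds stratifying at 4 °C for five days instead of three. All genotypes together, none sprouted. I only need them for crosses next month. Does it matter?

Five days is fine. It's within the usual stratification range for Arabidopsis, and all your genotypes had the same treatment. Move them into the light at about 22 °C and count that as day zero. Under long days, Col-0 is usually ready for crossing in four to five weeks. If any parents flower at different times, sow a few more of the earlier one a week later so that they overlap.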